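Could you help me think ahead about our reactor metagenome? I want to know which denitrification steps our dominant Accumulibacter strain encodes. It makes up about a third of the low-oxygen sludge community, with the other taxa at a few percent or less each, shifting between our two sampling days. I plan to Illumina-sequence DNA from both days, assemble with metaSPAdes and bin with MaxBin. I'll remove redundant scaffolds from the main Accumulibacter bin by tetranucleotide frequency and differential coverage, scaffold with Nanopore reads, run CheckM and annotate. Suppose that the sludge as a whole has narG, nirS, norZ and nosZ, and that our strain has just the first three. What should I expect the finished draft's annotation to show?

The detail that matters is nosZ, because it is present in the sludge but absent from your strain. If a neighbour's nosZ contig landed in your bin, the pathway would look complete, and CheckM could miss it because it scores marker genes that a short stray contig may not carry.

For that to happen, though, the contig would have to resemble your strain in both composition and coverage. Your strain is about a third of the community and the others are a few percent at most, so their contigs should have roughly a tenth of its depth or less, allowing for differences in genome size. Their abundances also shift between the two days, which gives you a second way to separate them. A contig that far out of line is just what your coverage and tetranucleotide screen removes, and Nanopore reads should not join it to the Accumulibacter chromosome. Misbinning is very unlikely to change your result.

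Expect a largely complete, low-contamination draft with narG, nirS and norZ on scaffolds at the strain's usual depth, and no nosZ. The nosZ sequences should turn up in other bins or among the unbinned, lower-coverage contigs. The annotation will therefore describe a strain equipped to reduce nitrate to nitrite, nitrite to nitric oxide, and nitric oxide to nitrous oxide, with the final reduction to nitrogen gas encoded by other members of the sludge.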